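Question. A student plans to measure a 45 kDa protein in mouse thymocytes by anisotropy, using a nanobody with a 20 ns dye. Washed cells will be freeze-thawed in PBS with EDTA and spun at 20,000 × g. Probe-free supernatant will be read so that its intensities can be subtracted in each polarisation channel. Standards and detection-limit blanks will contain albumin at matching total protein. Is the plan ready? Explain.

Model answer. Autofluorescence is the obvious concern, but the probe-free readings already account for it.

The weakness is that the controls match the samples on only one of the properties that influence the score. Any unmatched influence will be reported as the effect of interest. Geneticists meet this when disease genes appear distinctively connected in a network, partly because the random controls come from a different mix of biological functions.

Albumin matches the protein but omits the nucleic acids, and thymocytes have much DNA for their size. These polymers can slow unbound probe, probably by increasing viscosity. The student therefore risks overestimating the target and quoting an optimistic limit, although the effect must be checked in these cells.

The plan is not ready. Soluble DNA and RNA survive the spin and are the first suspects for excess anisotropy, however clear the liquid. Replace the EDTA with 5 mM MgCl2, which the nuclease needs, and try Benzonase for 90 minutes at 37 °C before spinning. Read an irrelevant, identically labelled nanobody in buffer, digested lysate and lysate incubated without enzyme. A fall towards the buffer value would confirm nuclease-sensitive background. Then calibrate and set the limit in digested knockout lysate.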